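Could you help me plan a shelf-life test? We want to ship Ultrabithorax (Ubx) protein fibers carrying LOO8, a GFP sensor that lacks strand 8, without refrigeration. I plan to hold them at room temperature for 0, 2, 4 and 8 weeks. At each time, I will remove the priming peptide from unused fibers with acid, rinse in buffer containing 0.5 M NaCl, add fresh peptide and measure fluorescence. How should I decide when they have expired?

Change the salt before you store anything. Fibers stripped and washed at 0.5 M NaCl regain no significant fluorescence, so even your newest batch would look expired. The emptied sensor probably sticks to Ubx, blocking the peptide.

Make 10–20 µm fibers from 10% LOO8-Ubx and 90% plain Ubx. At each time point, strip for 10 minutes in 0.1 M glycine-HCl at pH 2.0, then give three 10-minute phosphate washes at pH 8.0. Put 1.25 M NaCl in the strip and every wash. The useful range is 1.0–1.25 M, and at 1.5 M you cannot distinguish signal from background.

Incubate half the fibers overnight at 25°C with 120 µM peptide in phosphate containing 0.5 M NaCl, and the rest in that buffer alone. Expect a signal-to-noise of about 3 from new fibers. Use each fiber once, since its behavior over repeated cycles is unknown.

Start the clock only when week-zero fibers clearly outshine their no-peptide controls, and define expiry by a preset loss of that difference.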